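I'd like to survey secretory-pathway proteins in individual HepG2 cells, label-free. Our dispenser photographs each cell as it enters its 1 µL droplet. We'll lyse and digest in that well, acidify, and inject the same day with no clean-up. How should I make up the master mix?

Doublets would be most people's first concern, but your photographs let you exclude them.

Think instead about what a one-well method tempts you to omit. Without protective steps, chemically restless groups may be tied to each other or altered, and software seeking the plain molecule overlooks them. Many secreted proteins are rich in disulfides, so with protease and detergent alone their cysteine peptides would probably stay linked. You could under-report the very proteins you want.

Put fresh 1 mM dithiothreitol (DTT) in the mix, and don't alkylate. Acidification should hold the freed thiols until injection. For the rest, start with 100 mM TEAB at pH 8.5, 0.01% dodecyl maltoside, 3 ng/µL trypsin and 1.5 ng/µL Lys-C, since pairing the enzymes reduces missed cleavages. Incubate sealed for two hours at 50 °C, add 3 µL of 0.5% TFA at once, and keep cold. Remove fixed carbamidomethylation from the search.

This doesn't help in every lab, so leave DTT out of half your first plate and see whether it really adds cysteine peptides without lowering the total.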